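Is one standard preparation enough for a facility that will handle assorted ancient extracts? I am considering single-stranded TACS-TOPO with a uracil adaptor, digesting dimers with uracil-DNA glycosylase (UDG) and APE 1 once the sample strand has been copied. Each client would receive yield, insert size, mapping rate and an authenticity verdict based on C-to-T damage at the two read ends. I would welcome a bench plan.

Verdicts issued from that workflow would cast doubt on truly ancient samples. Combining a uracil adaptor with UDG and APE 1 strips the 3′ C-to-T signal from ancient TACS-TOPO libraries, and copying beforehand does not protect it. The 5′ signal survives and your other three measures look ordinary, making it easy to blame the specimen.

Build the service around a different first adaptor, with no digestion. At the position near its 5′ end now occupied by uracil, specify dSpacer, a stable stretch of backbone with no base attached. Clients will get damage at both ends with broadly comparable yield and mapping.

Keep the oligo short, and request HPLC purification and a 5′ phosphate. Each 25 µL ligation takes 1 µL of a 25 µM stock. Make the complementary strand with Taq, then set up PCR with a uracil-tolerant enzyme and hold it for five minutes at 72°C before the first denaturation.

Expect poorer dimer control from the very leanest submissions. Include a gel in the service, and make dSpacer without UDG or APE 1 your standard for authentication.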